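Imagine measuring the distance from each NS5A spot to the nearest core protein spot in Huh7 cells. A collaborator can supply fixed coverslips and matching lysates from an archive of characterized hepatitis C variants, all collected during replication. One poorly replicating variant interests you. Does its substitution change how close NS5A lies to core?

Request two unrelated variants whose RNA replication and protein levels were equally reduced at fixation, and image them blind beside yours and wild type. Scarcer core spots lengthen nearest-neighbor distances, so yours minus wild type mixes the substitution's effect with general weakness. A matched control minus wild type estimates that weakness. Subtracting leaves yours minus control. Plasmids cannot replace this comparison, since some NS5A mutants cluster there but not in replicons. Laboratories disagree, so verify the difference on independent coverslips. Credit the substitution only if yours shifts and the controls stay put.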